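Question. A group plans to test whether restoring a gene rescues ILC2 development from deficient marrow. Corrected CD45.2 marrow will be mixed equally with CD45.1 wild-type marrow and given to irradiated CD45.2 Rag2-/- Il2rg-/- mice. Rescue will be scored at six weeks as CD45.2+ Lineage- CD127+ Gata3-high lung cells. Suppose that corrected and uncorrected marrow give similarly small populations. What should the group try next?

Model answer. The label used to follow the test cells is shared with their recipient, which is presumed to contribute nothing. If that presumption fails, every group acquires a floor beneath which its signal cannot fall. True zeros look positive, and modest differences shrink in proportion.

Here CD45.1 identifies only the competitor, while CD45.2 combines test marrow with host. Host cells could make the uncorrected defect look leaky and obscure a weak rescue, leading the group to abandon a correction that works.

Rag2-/- Il2rg-/- lungs can retain immature Lineage- CD127+ cells, including Gata3-high ones, so this phenotype does not prove donor origin. Those cells lack ST2 and CD25. They are not detected in every laboratory, and irradiation cannot be assumed to remove them, so the group should measure its own background before altering the correction.

It should repeat the transfer with identically conditioned untransplanted hosts and a wild-type CD45.1 plus wild-type CD45.2 group, confirming test engraftment through CD45.2 B or T cells. The final gate must require ST2 and CD25, and should be essentially empty in untransplanted mice and populated in wild-type chimeras. Within it, each mouse's CD45.2 count is divided by its CD45.1 count, and corrected, uncorrected and wild-type ratios are compared. Gata3-high cells lacking the two markers remain inconclusive until labelled or genotyped.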